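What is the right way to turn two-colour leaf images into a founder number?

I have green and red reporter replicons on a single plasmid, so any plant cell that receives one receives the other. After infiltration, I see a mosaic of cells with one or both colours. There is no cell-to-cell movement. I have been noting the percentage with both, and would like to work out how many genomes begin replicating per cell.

Best answer: That percentage cannot determine the number by itself. Few doubles could mean few founders, or more founders that are mostly one colour. Even on a shared plasmid, one replicon may supply only a third of the founders or far fewer. The familiar 4 artanh(f), applied to the double-positive fraction f, assumes half each and can come out twofold too low.

Rescore every repeat into green-only (G), red-only (R) and both (B), then solve for number and share together:

Mean founders: λ = ln(1 + B/R) + ln(1 + B/G).

Green share: p = ln(1 + B/R)/λ.

Each logarithm recovers one colour's mean from how often it is missing among cells showing the other. Quote p, λ and the mean per fluorescent cell, λ/(1 − exp(−λ)), with intervals from resampling whole leaves. If G or R is zero, the data set no upper limit, so score more cells.

This assumes independent Poisson founders. Check that λ holds with separate plasmids and across a tenfold inoculum range, and verify co-delivery using non-replicating reporters.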